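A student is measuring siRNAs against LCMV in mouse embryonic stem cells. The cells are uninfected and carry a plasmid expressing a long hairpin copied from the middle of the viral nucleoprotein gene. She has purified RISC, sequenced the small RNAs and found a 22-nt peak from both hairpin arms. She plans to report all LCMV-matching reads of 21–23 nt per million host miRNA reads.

**How do LCMV-matching reads of this size arise?** Dicer cuts them from double-stranded RNA. During infection, viral 5′ ends also yield largely Dicer-independent fragments with a non-templated G, which survive RISC purification and need a separate tally.

**Could those fragments inflate her count?** They could not. Her cells are uninfected, and the hairpin contains only internal sequence, so no viral termini are present.

**What should she calculate?** She should proceed as planned, multiplying her 21–23-nt count from both arms by 1,000,000 and dividing by host miRNA reads.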